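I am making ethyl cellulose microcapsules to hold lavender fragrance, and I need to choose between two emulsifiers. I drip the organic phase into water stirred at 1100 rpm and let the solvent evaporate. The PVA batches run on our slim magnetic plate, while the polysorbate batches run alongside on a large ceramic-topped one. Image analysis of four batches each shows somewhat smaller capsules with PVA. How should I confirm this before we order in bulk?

Your most useful next experiment is to swap the plates. Each emulsifier has so far had its own machine, and a change of stirrer model can shift average diameter by about a third at an unchanged setting. That could create your whole difference or conceal a larger one.

More batches in the current arrangement would only reproduce any bias. Nor should you dismiss it by working out from the 1/rpm relationship how wrong a dial would need to be. The dial does not measure the agitation that breaks up your droplets.

Make four PVA batches on the ceramic-topped unit and four polysorbate batches on the slim one. Hold the beaker, bar and dripping needle constant, and size at least 200 capsules per combination. With batches as replicates, fit log(mean diameter) = emulsifier + stirrer + interaction. If PVA gives smaller capsules on both machines, your choice is supported. If its advantage varies, quote it separately and rely on the machine you will use.

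The evidence for this bias is narrow and comes from another polymer, so let the swap establish its direction and size for you.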